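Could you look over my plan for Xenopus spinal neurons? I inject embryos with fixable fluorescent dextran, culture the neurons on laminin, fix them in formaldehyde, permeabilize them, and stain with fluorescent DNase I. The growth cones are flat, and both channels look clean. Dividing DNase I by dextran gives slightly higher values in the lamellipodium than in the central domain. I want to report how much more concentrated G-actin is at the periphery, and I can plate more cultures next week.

DNase I binds filament pointed ends and mitochondria as well as actin monomers. Dividing by dextran corrects for thickness but leaves those signals in your ratio. Because monomers wash out of a cell permeabilized alive, you can measure the unwanted part in each region.

1. Split each culture into two sister groups, aiming for about a dozen growth cones in each.
2. Fix one dextran-loaded group in formaldehyde and then permeabilize it. Image some cells before and after permeabilization to confirm that any dextran loss is uniform.
3. Extract the other group alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol, with osmolarity matched to your frog cultures. Wash once and fix.
4. Stain both with 5 µg/mL DNase I, image identically, and subtract background.
5. In fixed-first cones, mask pixels with negligible dextran. Calculate R = DNase I/dextran by region and E = R(periphery)/R(center).
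6. For each region, calculate f = mean extracted-first DNase I / mean fixed-first DNase I. Leave dextran out, since extraction removes it.
7. Estimate soluble signal as R × (1 − f), bootstrap both groups, and repeat across cultures.

The comparison of the two f values matters most. In growth cones, the residual tends to be highest in the organelle-rich center, so E probably understates peripheral enrichment. Evidence for that direction is thin, however. If your f is higher peripherally, your modest gradient could be an artifact.

Report f and uncorrected E too, because step 7 is unvalidated and assumes that all monomer leaves while other binding sites survive. As a further check, 500 nM jasplakinolide for six minutes should flatten a turnover-dependent gradient. None of these values gives an absolute concentration or the fraction able to polymerize.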